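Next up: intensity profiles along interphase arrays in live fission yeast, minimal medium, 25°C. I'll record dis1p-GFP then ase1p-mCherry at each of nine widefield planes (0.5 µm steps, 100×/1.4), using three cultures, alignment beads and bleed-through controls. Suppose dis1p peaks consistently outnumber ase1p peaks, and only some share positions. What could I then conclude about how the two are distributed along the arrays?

A peak marks a local concentration of tagged protein, so the comparison depends on whether the labels and imaging preserve the real patterns. A tag could alter localization, but it would have to create extra dis1p sites or remove ase1p from many normal ones. Fusions of both proteins are generally functional, and such a large change is unlikely at native expression with normal-looking arrays and ase1p in its usual overlap zones.

Unequal detection also deserves consideration, because mCherry is dimmer and bleaches more readily than GFP. Faint ase1p sites could be missed, affecting the exact ratio. However, ase1p concentrates strongly in overlaps, so its main sites should be visible, and missed faint ones would not make the two patterns equivalent.

Movement between exposures could separate coincident peaks. At a few micrometres per minute, a delay of roughly a second produces about 50 nm of displacement, well below the roughly 250 nm resolution. Recording both colours at each plane therefore makes this minor, while the beads and bleed-through controls cover misregistration and false coincidence.

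The supported conclusion is that the proteins have distinct, partly overlapping distributions. Dis1p concentrates at more resolvable sites along the arrays, including places without detectable ase1p enrichment. Since ase1p marks antiparallel overlaps, this suggests that dis1p occurs in some of those zones but is not confined to them. Shared peaks indicate proximity at optical resolution without establishing binding, and peak counts do not measure relative protein abundance.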